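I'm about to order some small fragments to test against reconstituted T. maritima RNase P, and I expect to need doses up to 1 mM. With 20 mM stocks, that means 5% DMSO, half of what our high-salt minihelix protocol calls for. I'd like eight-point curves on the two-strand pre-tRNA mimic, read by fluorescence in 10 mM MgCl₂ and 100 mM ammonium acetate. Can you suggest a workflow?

Halving the DMSO still leaves you above what this assay normally bears. Users find that the mimic reaction tolerates only about 2%, even though the same holoenzyme is unaffected by 30% with the minihelix in high salt. Percent-of-vehicle curves would mask the lost activity.

First, run three fragment-free replicates each of plain buffer, 5% DMSO and 10% PEG 200. Convert the early slopes to cleavage rates using intact and completely cut mimic in each mixture, so that optical effects don't mislead you. Continue only if the plain-buffer reaction clearly works.

If 5% DMSO leaves the rate intact, order DMSO stocks. If it repeatedly slows the reaction, order powders for PEG 200. That vehicle has a record of usable mimic curves but no direct rate benchmark, so confirm that your PEG wells match plain buffer. Then dissolve the fragments at 10 mM, dilute them serially in PEG 200, and add one-tenth of the reaction volume, watching for precipitate.

If activity or solubility disappoints, find a harmless DMSO level by titration. At 2%, you would need 50 mM stocks. Whichever vehicle you choose, run matched vehicle and solvent-free controls beside the curves.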